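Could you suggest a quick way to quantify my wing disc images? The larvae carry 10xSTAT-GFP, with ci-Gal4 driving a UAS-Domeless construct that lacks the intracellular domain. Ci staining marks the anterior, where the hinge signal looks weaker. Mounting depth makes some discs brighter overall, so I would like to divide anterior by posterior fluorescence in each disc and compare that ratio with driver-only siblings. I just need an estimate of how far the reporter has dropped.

Your ratio is suitable. The time to distrust a posterior reference is when the anterior expresses RNAi against domeless or stat92E. Losing the pathway releases its restraint on Unpaired expression, and the surplus ligand escapes to raise posterior signalling, even far enough to alter cell fate. Your construct, however, retains the part of the receptor that binds Unpaired. It traps ligand while blocking the response, so it does not cause that rise next door.

Go ahead as you proposed. Outline the anterior and posterior hinge using Ci and the tissue folds, keeping the same landmarks throughout. Subtract background, exclude saturated images, and divide mean anterior GFP by mean posterior GFP for each disc. Do the same for the siblings, which accounts for the natural difference between the two regions.

The fractional drop is 1 − (mean experimental ratio / mean sibling ratio). Report it with a confidence interval, treating larvae as the independent samples. Some remaining anterior signal would be unsurprising, since this receptor can inhibit more mildly than RNAi.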